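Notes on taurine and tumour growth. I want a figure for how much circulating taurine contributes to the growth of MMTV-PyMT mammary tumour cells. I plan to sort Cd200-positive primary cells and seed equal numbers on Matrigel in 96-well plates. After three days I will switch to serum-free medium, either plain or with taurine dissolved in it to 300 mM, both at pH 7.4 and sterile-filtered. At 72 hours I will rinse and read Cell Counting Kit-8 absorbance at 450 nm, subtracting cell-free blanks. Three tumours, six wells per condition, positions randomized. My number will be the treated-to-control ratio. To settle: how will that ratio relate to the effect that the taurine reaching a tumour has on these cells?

Consider what a cell meets at the medium change. It has spent three days at about 300 mOsm, and taurine, a zwitterion, adds roughly another 300. Water leaves within minutes, the cell shrinks, and its salts and proteins become concentrated. It pulls in ions to recover volume, but over the next hours translation slows and the cell cycle arrests. Importing taurine as an osmolyte helps, but slowly relative to the shock, and serum has just been withdrawn too. By 72 hours, many cells are likely to be arrested or to have died by apoptosis and been rinsed away. The controls experience only the serum withdrawal, and matching pH does nothing to correct that difference.

Could this exposure still represent what reaches a tumour? Mouse plasma contains roughly a few hundred micromolar taurine, so your dose is several hundred to a thousand times higher. The transporter half-saturates at roughly tens of micromolar, so circulating levels already come close to saturating uptake. The excess mainly adds osmotic stress, and a sudden doubling of osmolality is ample to overwhelm a modest growth benefit. CCK-8 will then report the reducing activity of stressed survivors.

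I expect a ratio well below one, mostly reflecting hypertonic injury. It cannot be scaled back to the effect of circulating taurine, and could even have the opposite sign. Instead, compare taurine-free medium with about 10 µM to 1 mM taurine, including the plasma concentration in your mice. Because the cells carry taurine stores, use defined medium or dialysed serum beforehand and check that the controls are depleted. Confirm growth by cell counts, and include 300 mM mannitol if you keep the high dose. That will measure the response to physiological taurine in culture, while its contribution within a tumour would need lowering of taurine supply or uptake in vivo.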